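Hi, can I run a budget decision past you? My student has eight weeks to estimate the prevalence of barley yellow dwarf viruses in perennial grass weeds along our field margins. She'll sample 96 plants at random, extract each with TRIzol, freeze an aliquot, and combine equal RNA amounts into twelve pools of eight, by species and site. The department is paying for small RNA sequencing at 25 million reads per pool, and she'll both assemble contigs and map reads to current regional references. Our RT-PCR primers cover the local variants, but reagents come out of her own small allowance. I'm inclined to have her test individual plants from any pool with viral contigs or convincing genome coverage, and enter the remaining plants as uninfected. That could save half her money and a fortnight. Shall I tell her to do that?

The saving depends on a sequencing negative meaning eight uninfected plants, so I need to see how an infected pool could look empty. Sequence divergence seems unlikely to do it, since she has current regional references and assembly as well as mapping. TRIzol retains small RNAs. Grouping by species and site does not bias a random sample, provided every plant is eventually classified correctly.

Is the depth enough? Twenty-five million reads is about three million per plant, which would be ample for a virus that provokes abundant small interfering RNAs. But barley yellow dwarf viruses are confined to the phloem, and their titre can be low and uneven in perennial grasses. Detection also depends on how much viral small RNA each host makes, and nothing here establishes that for these weeds. One weak infection diluted with seven healthy plants might give only scattered reads, without contigs or convincing coverage. Assembly and mapping use the same reads, so they could fail together.

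I don't know that this will happen, but the proposed rule would never reveal it. Following up only positive pools removes false positives while leaving every miss in place, which risks underestimating prevalence, perhaps more in some species than others.

Must she therefore test all 96? Probably not. Her primers cover the local variants, and RT-PCR amplifies viral RNA directly, regardless of the host's silencing response. It usually tolerates an eightfold dilution, and she already has the RNA. If six pools were negative, for example, checking them would cost six reactions plus controls and could still spare 48 individual tests.

I am fairly confident that sequencing alone is too weak a basis for those zeros. I'll tell her to run RT-PCR on every sequencing-negative pool, including as a control a weakly positive plant's RNA diluted eightfold in negative grass RNA. She should then test individuals from pools positive by either method, and enter the rest as negative only if that control amplifies.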